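I could easily have read long nerve branches as healthy ones. In ageing mutant flies that fly badly, branches on the flight muscles persist or lengthen while their synapses decay, and the usual membrane stain shows them regardless.

Drug-arrested Leishmania parasites invite a similar mistake. They can shut out a death dye and keep glowing, although most of their cultures show no regrowth weeks after the drug is removed. In both, structure outlives ability.

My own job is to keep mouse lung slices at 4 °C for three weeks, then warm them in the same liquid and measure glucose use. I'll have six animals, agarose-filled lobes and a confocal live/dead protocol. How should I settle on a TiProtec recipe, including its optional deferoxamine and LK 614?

My available test also reports structure, and damage that spares structure will go uncounted. Stained cells would be my nerve branches, and metabolism my synapses or regrowth. I might declare two recipes equally protective and keep the worse.

That happens with human lung slices. These iron chelators make no metabolic difference at two weeks, but roughly halve activity at three, unseen by staining, so they should be left out. The mechanism is unproven, and for mice I have only a suspicion.

I'll provisionally omit both, and pilot the two recipes within animals. After 21 days and three hours at 37 °C in storage solution, I'll let Alamar Blue activity, relative to fresh baseline, decide.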